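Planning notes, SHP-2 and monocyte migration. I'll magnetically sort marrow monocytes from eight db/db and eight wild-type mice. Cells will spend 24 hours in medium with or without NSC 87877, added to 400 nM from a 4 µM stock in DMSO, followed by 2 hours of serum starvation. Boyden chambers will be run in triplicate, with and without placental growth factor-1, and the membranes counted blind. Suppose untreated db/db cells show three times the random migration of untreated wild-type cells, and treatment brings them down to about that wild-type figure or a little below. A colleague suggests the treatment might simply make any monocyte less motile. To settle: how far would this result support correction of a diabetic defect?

Your colleague's concern becomes much more serious when you work through the dilution. Reaching 400 nM from a 4 µM stock is a one-in-ten addition, so the treated cells will spend 24 hours in 10% DMSO. As written, the comparison cells receive medium alone. That is roughly a hundred times the usual 0.1% vehicle level, and primary monocytes are likely to suffer membrane and cytoskeletal damage, with substantial death. Two hours of serum starvation would not reliably reverse this, and loading equal viable numbers would not ensure that the survivors move normally. The solvent could easily account for a threefold fall, and landing near the wild-type figure could be coincidence.

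There is also the possibility that the inhibitor itself slows all monocytes, since SHP-2 contributes to normal adhesion and motility signalling. Your treated wild-type group addresses that: a similar proportional fall in both genotypes would suggest general suppression. At 10% DMSO, though, I would expect wild-type migration and the response to placental growth factor-1 to fall as well, whatever the drug does. Adding a matching 10% vehicle control would expose the damage but would not give you healthy cells in which to test correction.

As planned, the result would give essentially no support for correcting a diabetic defect, and solvent injury is the likeliest explanation. Make a stock of at least 400 µM and dilute it 1:1,000, or use an aqueous stock if your form of the compound permits, with identical vehicle in every group. Check viability and cell recovery before loading the chambers. Correction would then be supported if db/db random migration falls towards the vehicle-treated wild-type level while wild-type cells are largely spared, especially if directed migration towards the growth factor is preserved or restored. Because NSC 87877 also inhibits SHP-1, assigning that effect to SHP-2 would need a more selective inhibitor or knockdown.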